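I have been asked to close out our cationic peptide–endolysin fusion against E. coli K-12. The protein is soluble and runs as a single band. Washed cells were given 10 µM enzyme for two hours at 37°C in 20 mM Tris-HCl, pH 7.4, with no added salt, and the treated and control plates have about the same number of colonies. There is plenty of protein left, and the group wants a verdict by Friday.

Normally I would repeat the plating and sign it off, but if the buffer is hiding the activity, every repeat will hide it too. A fusion can do nothing in salt-free Tris at pH 7.4 and still kill by several logs in HEPES at that pH, or in Tris at 8.0.

So I need four conditions: 20 mM Tris and 20 mM HEPES, each adjusted to pH 7.4 and 8.0 at 37°C. Each gets washed cells at about a million CFU/mL, with either enzyme or an equal volume of storage buffer. Two hours may be too short, so I will neutralize and plate at 0, 1, 3, 6 and 12 hours. For each matched pair I will calculate log10(control CFU/treated CFU), ignoring conditions where the control dies.

The evidence is too thin to predict which buffer will work, so I have to try both. A one-log reduction confirmed in three independent cultures makes this fusion conditionally active. If everything stays negative, I will drop it and list what I tested.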